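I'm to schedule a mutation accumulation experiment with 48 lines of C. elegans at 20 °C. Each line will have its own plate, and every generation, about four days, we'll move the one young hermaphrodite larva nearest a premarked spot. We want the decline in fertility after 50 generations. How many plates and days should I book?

Mating between lines is the obvious worry, but separate plates take care of that.

What makes me pause is taking founders from one small patch, over and over. If different patches favor different inherited traits, the transfer becomes a breeding program. E. coli lines picked from colony centers end up slower and hardier than edge-picked lines, probably because the center starves, so bacterial colonies should be resuspended whole. Must I allow time for something equivalent?

That bias needs lineages to multiply and compete in different places between bottlenecks. My lines pass through one animal every generation. The candidates are all siblings, and no patch holds a separately selected lineage, so mixing would have nothing to undo.

I'll transfer single larvae as usual. For 48 lines and 50 generations, I'll book 2,400 plates, plus routine backups and assay plates, and about 200 days.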